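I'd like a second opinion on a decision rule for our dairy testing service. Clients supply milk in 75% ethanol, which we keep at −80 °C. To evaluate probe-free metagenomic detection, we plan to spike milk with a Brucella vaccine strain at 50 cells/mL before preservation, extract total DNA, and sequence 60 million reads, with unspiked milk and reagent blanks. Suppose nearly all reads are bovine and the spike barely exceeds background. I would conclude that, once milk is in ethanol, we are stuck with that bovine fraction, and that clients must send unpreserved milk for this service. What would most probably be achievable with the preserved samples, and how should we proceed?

Milk with 100,000 somatic cells per mL carries roughly 600 ng of bovine DNA per mL, while 50 Brucella cells contribute under 0.2 pg. That is about 20 reads in 60 million, so a marginal result from total DNA is expected, and fresh milk would look much the same. Deeper sequencing would not improve the ratio. Any advantage of unpreserved milk would come from host depletion, which your experiment never tries on either material.

So does ethanol rule depletion out? The usual method lyses animal cells selectively and digests their DNA, and the worry is that ethanol also damages bacterial membranes. It does, but killing a bacterium is different from opening it to an enzyme. The peptidoglycan wall remains, and fixed bacteria often need lysozyme before proteins can enter. Bovine cells have no such wall, so ethanol should leave their DNA accessible. The selectivity you need could well survive.

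Residual ethanol would inhibit the nuclease, but it washes out. Storage at −80 °C in that much ethanol should cause little ice damage. Precipitated casein is more troublesome, since it may trap cells and shield DNA, so the pellet needs thorough dispersal. My main uncertainty is how well Brucella's thin wall protects its DNA after rehydration.

On balance, I think substantial depletion from preserved milk is more likely than not. Tenfold to a hundredfold enrichment, giving hundreds to a couple of thousand reads, seems plausible, although that is an estimate and would not guarantee reliable detection at 50 cells/mL.

I would keep the client instructions for now. Split spiked, preserved milk, then pellet, wash and rehydrate it, and extract with and without prior nuclease treatment, carrying your negatives through. Measure bovine and Brucella copies by qPCR before sequencing, so that target loss is visible. Use a smooth vaccine strain, since rough RB51's envelope may misrepresent field strains. Ask for unpreserved milk only if digestion fails to enrich the target.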